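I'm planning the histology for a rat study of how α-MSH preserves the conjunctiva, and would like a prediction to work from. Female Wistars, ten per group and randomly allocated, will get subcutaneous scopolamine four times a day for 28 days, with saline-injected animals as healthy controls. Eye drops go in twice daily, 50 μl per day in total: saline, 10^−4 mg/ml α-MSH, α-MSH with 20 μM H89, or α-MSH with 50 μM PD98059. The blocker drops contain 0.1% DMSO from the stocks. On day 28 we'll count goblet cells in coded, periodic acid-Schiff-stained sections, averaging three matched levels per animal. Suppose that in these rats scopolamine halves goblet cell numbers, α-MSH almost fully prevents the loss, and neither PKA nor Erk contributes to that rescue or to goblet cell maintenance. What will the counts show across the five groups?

Scopolamine with saline drops sets the damaged baseline at half the healthy count, and α-MSH brings that almost back to normal. If neither PKA nor Erk contributes to rescue or maintenance, inhibiting them should leave that protection intact.

The blocker groups also receive DMSO, which could mimic blockade if it injured the surface over 28 days. However, 0.1% in 50 μl is only 0.05 μl of DMSO a day. Cultured cells generally tolerate that concentration continuously, whereas tears dilute and clear a drop within minutes, even allowing for slower turnover in a dry eye. It will not build up between doses, and is far too little to be expected to strip goblet cells or inactivate the peptide.

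Taking healthy controls as 100%, expect about 50% with scopolamine plus saline, and roughly 90–100% with α-MSH alone, α-MSH plus H89 and α-MSH plus PD98059. **Only the scopolamine plus saline group will show marked goblet cell loss, and the three α-MSH groups will be alike within animal-to-animal variation.**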